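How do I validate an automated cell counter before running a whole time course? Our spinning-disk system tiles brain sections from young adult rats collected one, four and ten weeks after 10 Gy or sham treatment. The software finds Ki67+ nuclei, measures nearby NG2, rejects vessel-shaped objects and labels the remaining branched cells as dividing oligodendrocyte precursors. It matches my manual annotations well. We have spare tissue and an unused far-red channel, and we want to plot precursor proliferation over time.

Put Iba1 in that far-red channel before you run the batch. Matching your annotations shows that the software selects the same cells you do, but both of you could be selecting microglia. These can label for NG2 as they divide, even without an overt lesion, and most remain branched enough to pass a shape filter. Your vessel filter deals with pericytes and leaves parenchymal microglia untouched.

The error can also change the shape of your curve. Expect microglial division to be up about eightfold at one week and largely settled by ten. Precursors do respond, but their early rise may look too large.

1. Stain Ki67, NG2 and Iba1 in the same sections, including age-matched shams at every time point. CD68 will not do, as it is undetectable in many microglia.
2. Acquire stacks with a z-step near 0.5 µm and segment in three dimensions. Replace "nearby NG2" with a requirement that signal surround the nucleus, since NG2+ processes often touch microglia. Apply the same requirement to Iba1.
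3. Make Iba1 the first decision in the classifier. Positive cells are microglia or macrophages whatever their NG2 intensity. Remaining nonvascular NG2+ cells are presumptive precursors. Redo your manual annotations by this rule too.
4. Run an additional NG2/Iba1/PDGFRα panel. Virtually all NG2+/Iba1− cells should be PDGFRα+.
5. Export both dividing populations per cubic millimeter, split by region, age and time.
6. Export c, the number of Ki67+/NG2+/Iba1+ cells divided by all Ki67+/NG2+ cells, for each group. At each time point, corrected fold change = pooled fold change × (1 − c_treated)/(1 − c_sham).

Do not hard-code c. How many dividing microglia label for NG2 is not well established, so it has to come from your tissue. Caption any older scans you cannot repeat as proliferating NG2+ cells, possibly including microglia. Even the corrected curve describes only division and cannot establish population growth or new oligodendrocytes.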